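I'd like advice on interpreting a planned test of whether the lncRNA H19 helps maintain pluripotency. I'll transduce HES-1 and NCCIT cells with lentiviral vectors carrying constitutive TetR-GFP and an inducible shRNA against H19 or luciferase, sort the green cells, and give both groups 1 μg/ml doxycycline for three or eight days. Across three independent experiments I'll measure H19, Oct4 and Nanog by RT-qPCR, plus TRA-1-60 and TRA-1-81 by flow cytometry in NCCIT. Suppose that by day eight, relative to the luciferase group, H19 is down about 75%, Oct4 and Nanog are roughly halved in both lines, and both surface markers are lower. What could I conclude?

Lentiviral infection, TetR-GFP expression and sorting can all stress pluripotent cells and might cause some differentiation before induction. The luciferase group, however, undergoes the same steps, receives the same doxycycline and also expresses a hairpin. These shared burdens could lower the baseline of both groups, but would not create a difference between them. To explain a halving of Oct4 and Nanog, the H19 vector would have to impose a substantially greater burden in both lines and across experiments, which is unlikely with the same backbone and comparable GFP gates. Leaky hairpin expression before induction would alter the timing of knockdown without making it a general vector effect.

The luciferase control cannot account for effects peculiar to the H19 hairpin sequence. An unintended target could be shared by both lines, so their agreement does not exclude one. That target would have to be repressed strongly enough to lower the pluripotency network about twofold. This is possible, but with the intended transcript down 75% and nothing pointing elsewhere, H19 loss is the likelier explanation. A second, non-overlapping hairpin would make the attribution firmer.

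The result would support the conclusion that H19 helps maintain the pluripotent state in HES-1 and NCCIT cells under these culture conditions. Lower TRA-1-60 and TRA-1-81 would extend the evidence beyond transcripts to the surface phenotype in NCCIT, consistent with early differentiation, and transduction itself would not be a credible explanation. The claim should be that H19 knockdown partially reduces pluripotency markers by day eight, since these measurements do not establish direct regulation of Oct4 or Nanog, or a loss of the ability to form all three germ layers.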